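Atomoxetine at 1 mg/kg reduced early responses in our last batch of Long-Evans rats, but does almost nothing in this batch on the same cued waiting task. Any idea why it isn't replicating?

My first bet is a lower baseline in this batch, since atomoxetine's effect is clearest in rats that respond early a lot. Compare vehicle rates between batches, and plot each rat's drug effect against its baseline from separate sessions. In order, I'd consider these causes:

1. There is too little early responding to reduce, perhaps after longer training. Lengthen or vary the wait on test days, for example from 5 to 7 seconds, keeping normal sessions between challenges to limit adaptation.

2. Dosing has changed, which becomes my favorite if baselines match. Check salt versus free base calculations (about a 14% difference), route and timing. Make fresh solution and match the original protocol, typically intraperitoneal injection 30 minutes before testing.

3. Motivation or stress differs. Compare body weights, omissions and collection latencies, match the restriction schedule, and give two or three habituation injections if vehicle days look worse than uninjected days.

4. This batch is less sensitive, or the first result overestimated the effect. Check supplier, sex and age, and whether the two effect estimates really differ given their uncertainty.

Next, run vehicle, 0.3, 1 and 3 mg/kg in a Latin square with the longer wait, at least three days apart. Watch omissions and latencies at the top dose, because general slowing also cuts early responses.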